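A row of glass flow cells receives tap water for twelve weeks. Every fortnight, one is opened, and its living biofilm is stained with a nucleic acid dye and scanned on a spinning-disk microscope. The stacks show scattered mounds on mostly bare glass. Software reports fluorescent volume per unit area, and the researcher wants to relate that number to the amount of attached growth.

The reported quantity is foreground voxels × voxel volume ÷ imaged area, so material counts only if it lights up.

Model a mound as a hemisphere of radius R that dye penetrates to depth d. Its volume is (2/3)πR³. When R exceeds d, a core of volume (2/3)π(R − d)³ stays dark, leaving a visible fraction of 1 − (1 − d/R)³. At R = 5d, about half is missed.

Coverage appears nowhere in this expression, so bare glass offers no protection. The loss increases with mound size, and cells accumulating within a core add no signal. Growth can therefore resemble a plateau in every replicate.

It follows that you should inspect XZ and YZ sections through the biggest mounds at every harvest. If they are hollow, report raw volume as a lower bound alongside volume with outlines filled slice by slice.

This model is idealized, and attenuation or true cavities also darken cores. Therefore, recover biofilm from an unstained portion of the same glass and measure cells and intracellular ATP, each as concentration × pooled volume ÷ sampled area. If these rise while hollow mounds give constant volume, take the trend from them.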